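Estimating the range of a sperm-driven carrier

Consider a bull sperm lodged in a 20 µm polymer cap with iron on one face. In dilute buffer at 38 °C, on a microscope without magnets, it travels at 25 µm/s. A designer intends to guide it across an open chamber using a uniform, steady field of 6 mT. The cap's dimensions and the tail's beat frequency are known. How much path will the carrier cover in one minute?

Most people would multiply 25 µm/s by 60 seconds and answer 1.5 mm. That treats the tail as a fixed motor, yet its response to how the head is held can matter as much as drag. A steering field carries the cell farther per beat at the same frequency, probably because restraining the head's sideways swing reshapes the stroke. Multiply the speed by about 1.6 first, giving 40 µm/s and 2.4 mm of path. This factor has limited support, so confirm it by tracking one carrier with the field alternately on and off.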